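Dear student,

Living systems keep replacing their contents and adjusting to insults, so an effect can drain away while we wait for it to grow.

Consider non-growing yeast given carbon-13 formate as their sole energy source. Label enters their free metabolites within a day, but can then decline despite refeeding. The cells probably starve, allowing old, unlabelled carbon to dilute it.

Or consider the larval fly gut, where blocking the trafficking protein dynamin hinders fat export. Droplets pile up by six hours, yet are much reduced after a day, possibly because uptake fails too. In both cases, patience makes a real effect look slight.

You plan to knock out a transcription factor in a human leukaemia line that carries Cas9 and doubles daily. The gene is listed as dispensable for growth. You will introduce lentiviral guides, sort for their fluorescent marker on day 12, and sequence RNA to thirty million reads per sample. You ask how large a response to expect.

Your altered transcripts correspond to the label and the droplets, and your twelve days to the long incubation. Cells with intact function could dilute the knockouts, much as old carbon may dilute the tracer, or the knockouts could adjust. I therefore suspect that you will see fewer changes than the factor really causes, and might dismiss it unfairly. You cannot borrow the fly's six hours, though, because guides take about a day to be expressed and existing protein must then decay.

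In mouse progenitor pools, a broad response on days 3–5 can disappear by about day 7, despite sorting and a non-essential score. Experience elsewhere is mixed, and your line needs its own test. Make day 4 your principal harvest (day 2 if the gene proves essential), and compare it with days 7 and 12, each against controls of the same age. Please draw no conclusion from a quiet day 12 until you have the early samples.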